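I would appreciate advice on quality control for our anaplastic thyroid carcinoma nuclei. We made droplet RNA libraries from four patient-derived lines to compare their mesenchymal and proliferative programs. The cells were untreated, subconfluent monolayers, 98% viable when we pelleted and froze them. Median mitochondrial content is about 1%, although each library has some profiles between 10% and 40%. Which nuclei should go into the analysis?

Mitochondria-rich nuclear profiles can represent real biology when cells were already dying in the sampled tissue. This happens in necrotic anaplastic thyroid resections, where a strict filter can remove much of the cancer. There, one would allow roughly 50% and judge the retained nuclei by clustering and tissue staining.

Your material shares that diagnosis, but it came from monolayers that were 98% viable at harvest. There was no dying region for a filter to hide. The high profiles are best explained by adhering cytoplasm, ambient RNA or damage during freezing and extraction, so conventional filtering is appropriate.

Correct for ambient RNA and exclude doublets first. Require about 500 UMIs and 300 genes, moving those floors to suit each library's distribution. Calculate mitochondrial percentage as 100 × mitochondrial UMIs / total UMIs, and remove nuclei above about 5%. If one library loses far more than the others, review its lysis and washes. Then normalize, cluster and score the mesenchymal and proliferative programs across your four lines.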